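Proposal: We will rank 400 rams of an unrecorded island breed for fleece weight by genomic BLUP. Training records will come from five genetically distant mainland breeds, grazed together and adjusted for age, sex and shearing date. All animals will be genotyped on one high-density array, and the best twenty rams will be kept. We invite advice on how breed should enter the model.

Review: Your predictions are for a group that contributes no records, which affects the choice. When a model assigns group differences to fixed terms, those differences stop informing its other estimates. Fixed slopes also escape shrinkage, and may extrapolate poorly.

Here, contrasts among mainland breeds may help to estimate the effects of alleles that segregate among the island rams. Absorb them into a breed term and you could keep the wrong twenty, even though all candidates belong to one breed. This is probably why a population factor usually lowers accuracy in one highly structured grass, where fixed principal components occasionally do much greater harm. Findings differ among labs, so sheep need their own test.

Please specify an intercept as the sole fixed effect, with a genomic relationship matrix spanning all six breeds, and make sure that your adjustments preserve breed differences. Compare alternatives by withholding each mainland breed entirely and scoring accuracy inside it. Random cross-validation keeps every breed in training and can make the models look equivalent. Report the mean change and the largest loss, and adopt a structure term only for consistent gains.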